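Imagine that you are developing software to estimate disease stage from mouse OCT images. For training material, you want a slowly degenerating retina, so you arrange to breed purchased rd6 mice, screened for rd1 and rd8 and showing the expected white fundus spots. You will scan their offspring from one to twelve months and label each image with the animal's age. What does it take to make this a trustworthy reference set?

A hastily assembled set could teach your software that a six-week-old rd6 mouse sometimes has no outer nuclear layer. That is what happens in animals also homozygous for Pde6b rd10, an allele that commercial rd6 stock can carry. Your rd1 screen looks at exon 7, while rd10 sits in exon 13. The spots won't help, since these mice develop them too.

Start with the parents, because this matters most. Amplify Pde6b exon 13 from every breeder, Sanger sequence it, and read c.1678C>T on the coding strand. Keep those that are C/C. The problem is documented in only one colony, but checking yours costs one amplicon per mouse.

If you find C/T or T/T, first try substituting breeders that test C/C, or outcross and select rd6 homozygotes without rd10. Review any images already collected for exaggerated severity. Then test archived founder DNA and go through the pedigrees to trace where the allele entered.

Suppose you cannot genotype. Scan the offspring at four and six weeks. At four weeks, homozygotes have about a quarter of wild-type outer retinal thickness, while their unaffected colony mates have about three-quarters. At six weeks, look for detachment and a missing outer nuclear layer. Retire both parents of any affected pup. Remember that this finds homozygotes only, and carriers pass through.

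When you can genotype, sequence severe outliers as well. If one is not T/T, test other known alleles, including rd1. If it remains unexplained, a workable next step is whole-genome sequencing of affected and unaffected relatives at about 30-fold coverage. Filter under both recessive and dominant inheritance, put coding changes first, and confirm that your candidate follows the phenotype in more animals.

Once all breeders are rd6 homozygotes free of rd1, rd8 and rd10, collect your training images, and genotype each new import before pairing it.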